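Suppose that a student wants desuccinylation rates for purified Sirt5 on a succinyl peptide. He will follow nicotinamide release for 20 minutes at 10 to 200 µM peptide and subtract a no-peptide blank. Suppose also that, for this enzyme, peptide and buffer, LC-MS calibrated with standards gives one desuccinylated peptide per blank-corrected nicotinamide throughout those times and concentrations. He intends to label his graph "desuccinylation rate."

**1. When does nicotinamide release disagree with measured deacylation?**

It does so with purified Sirt4 and a hydroxymethylglutaryl CPS1-Lys527 peptide, where nicotinamide comes to two or three times the product found by mass spectrometry. A no-peptide blank leaves that difference in place. This is the reason to measure product directly when the ratio for an enzyme and substrate has yet to be established.

**2. Which fact decides the student's case?**

His ratio is already established. Product quantified against standards matches nicotinamide one for one, using his own enzyme, peptide and buffer. That agreement covers all 20 minutes and the whole concentration range, so he is borrowing no assumption from another substrate and making no extrapolation.

**3. How should he calculate and label the rates?**

He should take the initial linear slope of nicotinamide concentration against time and subtract the slope of the blank. If the difference were 0.8 µM per minute, the desuccinylation rate would be 0.8 µM per minute. He should run the coupled assay as planned and keep his label.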